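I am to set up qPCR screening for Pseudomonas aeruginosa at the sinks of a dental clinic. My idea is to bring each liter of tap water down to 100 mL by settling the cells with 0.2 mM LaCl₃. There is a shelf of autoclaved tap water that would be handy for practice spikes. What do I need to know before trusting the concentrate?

That shelf could mislead me, because lanthanum can capture well in autoclaved tap water and enrich nothing in untreated water. Adding 20 mM sodium bicarbonate first helps some species, though I can't assume Pseudomonas is among them. I'll spike non-autoclaved clinic water at 10⁶ CFU per liter and flocculate duplicates with and without it. For each phase I'll multiply qPCR concentration by volume, then find the floc's share. Above 60% with lanthanum alone, I'll skip bicarbonate. If it clearly improves on roughly 10%, I'll use it. If neither gives enough sensitivity, I'll concentrate another way.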